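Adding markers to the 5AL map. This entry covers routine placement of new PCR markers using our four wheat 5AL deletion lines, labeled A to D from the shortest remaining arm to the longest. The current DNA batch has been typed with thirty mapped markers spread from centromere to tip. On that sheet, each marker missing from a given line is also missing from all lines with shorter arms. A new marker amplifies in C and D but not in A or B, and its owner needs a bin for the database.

Use the standard rule, under which a marker lies proximal to the breakpoint of each line that gives a band and distal to that of each line that does not.

That rule fails when a stock keeps part of its supposedly deleted segment, since PCR detects the sequence regardless of where it sits. Line 1AL6, for instance, amplifies some markers that are missing from the longer arm of 1AL3. Such a stock shows itself through losses that do not nest. Our reference sheet shows nested losses along the whole arm for this very DNA, so all four breakpoints can be used.

1. Run the marker on Chinese Spring, nullisomic 5A and a stock lacking 5AL. This confirms the arm and shows that a copy on 5B or 5D is not supplying the band.
2. Run A to D in duplicate with a control primer pair from another chromosome. The control distinguishes a true absence from a failed reaction.
3. Enter the scores in breakpoint order. A single change from absent to present is the expected pattern, and this layout makes a scoring slip easy to see.
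4. Take the longest arm that lacks the marker as the proximal boundary and the shortest arm that has it as the distal boundary. The sequence must lie in the stretch by which those two differ. Here that is between the breakpoints of B and C.
5. Compare the bin with any existing linkage or synteny information. Expect only broad agreement, because recombination is uneven along the arm and gene order is not perfectly conserved.
6. Submit the bin with the line names and DNA batch, so that others can trace the call.

The new marker fits the panel and can be entered in the B–C interval without further validation of the stocks.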